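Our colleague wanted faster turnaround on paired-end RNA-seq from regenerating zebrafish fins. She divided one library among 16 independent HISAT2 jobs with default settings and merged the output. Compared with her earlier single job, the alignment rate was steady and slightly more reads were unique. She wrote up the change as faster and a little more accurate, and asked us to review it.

The accuracy claim should go. The splice sites HISAT2 learns while running seem mostly to reveal extra placements instead of settling ties. Each small job learns fewer, so some multimapped reads merely look unique. For human paired-end reads, expect unique reads to rise a percent or two and secondary alignments to drop about a tenth, while alignment rate barely moves. That guide rests on little evidence, and zebrafish may differ. She should compute 100 × (merged − unsplit) / unsplit for both counts, then use one small, fixed job count for every library.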